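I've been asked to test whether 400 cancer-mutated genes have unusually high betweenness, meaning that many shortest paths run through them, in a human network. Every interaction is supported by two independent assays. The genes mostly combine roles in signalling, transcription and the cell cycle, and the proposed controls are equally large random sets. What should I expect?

The obvious fear is spurious links creating shortcuts, but two assays per interaction make that a minor concern.

I'm more bothered that my groups differ in a background characteristic connected with the score. That can produce an association I'd then explain wrongly. I remember that healthy-looking Arabidopsis families can be the most colonised by Verticillium, probably because fast development goes with both little stunting and more fungus.

My background characteristic is function. Multifunctional genes have more partners, offering more routes through them. I expect high betweenness, and might attribute too much of it to cancer. It needn't vanish, though: broad cancer-mutated sets retain an elevation after functional matching, which I couldn't have deduced.

Since disease genes cluster in functions with distinctive positions, I need non-disease controls with the same composition, which degree matching wouldn't give me. Overlapping annotations rule out sampling by term. I'll swap genes into random sets, keeping only swaps that improve agreement over several dozen process terms, and report 1,000 such sets beside the unmatched ones.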